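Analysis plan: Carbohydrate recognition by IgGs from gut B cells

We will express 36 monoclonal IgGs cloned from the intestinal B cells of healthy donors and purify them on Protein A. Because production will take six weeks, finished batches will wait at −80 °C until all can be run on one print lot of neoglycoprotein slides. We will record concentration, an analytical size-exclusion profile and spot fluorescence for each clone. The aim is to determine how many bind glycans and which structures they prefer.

The usual approach is to freeze in PBS, pass every sample with a clean size-exclusion profile, and count bright spots as hits. This can inflate the count, because unprotected freezing creates selective-looking binding that chromatography may miss.

We will therefore minimize acid exposure, measure concentration and reserve an unfrozen portion for early profiling. Before freezing, four volumes of antibody will receive one volume of 1 M trehalose, giving 0.2 M and 80% of the original concentration. Single-use aliquots will be frozen quickly and thawed once. An antibody against a known protein will be handled identically.

Quality will be judged on the array. We will identify artifact-prone spots by comparing fresh and deliberately stressed control antibody, watching especially dinitrophenylated albumin, Kdo trisaccharide and highly charged glycosaminoglycans. Clones binding only such spots will be set aside, and important ones re-expressed, since some may be true binders. Hits will need independent confirmation.

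Evidence for protection during long storage is lacking, so we will compare each thawed sample with its early profile.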